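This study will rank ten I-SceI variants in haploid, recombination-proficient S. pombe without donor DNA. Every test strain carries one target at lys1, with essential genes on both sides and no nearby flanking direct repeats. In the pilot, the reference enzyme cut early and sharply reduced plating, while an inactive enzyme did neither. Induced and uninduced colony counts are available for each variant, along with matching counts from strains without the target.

Survival will be the primary outcome. It fails to report cutting when a break lies near a dispensable chromosome end, where cells can shed the tip and acquire a new end through an inward repeat. Our target has essential genes on both sides, so that escape is unavailable, and the pilot confirms killing.

For each variant, we will divide induced by uninduced colony-forming units, then divide by the corresponding no-site ratio. Lower survival will indicate greater activity. Variants that saturate the assay will be retested with shorter induction.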